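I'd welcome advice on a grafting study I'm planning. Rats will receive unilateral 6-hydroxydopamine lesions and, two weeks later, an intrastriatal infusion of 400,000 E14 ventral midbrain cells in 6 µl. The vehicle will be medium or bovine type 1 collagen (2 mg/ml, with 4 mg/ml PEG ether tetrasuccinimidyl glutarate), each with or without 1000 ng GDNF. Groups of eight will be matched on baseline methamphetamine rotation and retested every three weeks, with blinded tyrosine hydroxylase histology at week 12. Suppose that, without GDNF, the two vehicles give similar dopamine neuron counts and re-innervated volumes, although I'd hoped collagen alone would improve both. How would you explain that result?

I start with what kills grafted dopamine neurons. Most are lost during preparation and the first few days, through dissociation injury, poor oxygen supply and withdrawal of trophic support. Collagen offers attachment and may shield cells from host glia, but it supplies neither blood vessels nor a strong dopaminergic survival signal. It could therefore be perfectly compatible with the cells without rescuing more of them.

Could the crosslinked gel be trapping axons and hiding a benefit? It would have to remain a barrier for much of the twelve weeks. This is a small, dilute collagen deposit that cells can remodel, and I would expect it to be largely degraded within weeks. Trapping should also give less innervated volume per surviving neuron, with fibres crowded inside the graft. Similar counts and similar volumes argue against that.

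I also wonder whether the crosslinker kills some cells while the matrix saves others. Its esters can react with cell surfaces, but they are also consumed by collagen and water, and the two effects would have to balance fairly closely. I see no reason to prefer that explanation.

My reading is that collagen alone is a tolerated vehicle that does not relieve the main limits on survival, and that similar numbers of neurons then innervate similar territory. I would expect similar rotational recovery too, although eight rats per group could miss a modest benefit. The informative comparison is now collagen with GDNF against medium with GDNF, because the gel's value may lie in keeping trophic support near the cells during their vulnerable first days.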